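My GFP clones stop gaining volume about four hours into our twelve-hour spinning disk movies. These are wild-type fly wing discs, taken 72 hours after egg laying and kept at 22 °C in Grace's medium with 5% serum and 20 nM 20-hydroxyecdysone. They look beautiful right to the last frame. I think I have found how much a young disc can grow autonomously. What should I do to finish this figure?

Before claiming a limit, repeat with adenosine deaminase at 8.3 ng/ml. Larvae clear extracellular adenosine, which can inhibit proliferation, and young explants can stall while looking perfect. Give siblings enzyme or vehicle from dissection, keep some unimaged to check phototoxicity, and compare volume growth and mitoses after hour four. The reported benefit is only qualitative, so you need this control. If growth continues with the enzyme, your plateau depended on the medium. If not, check oxygen, compression and insulin signalling. Leave out methoprene, which reportedly offers no benefit.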